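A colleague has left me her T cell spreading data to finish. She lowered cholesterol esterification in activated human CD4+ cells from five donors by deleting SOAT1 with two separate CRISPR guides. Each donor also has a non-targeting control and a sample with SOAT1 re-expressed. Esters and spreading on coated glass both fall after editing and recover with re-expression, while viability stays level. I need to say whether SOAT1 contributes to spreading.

The main job is to compare edited, control and rescued cells within each donor, and read the result as a test of SOAT1. I'll average cell area per sample, calculate each guide's difference from its matched control, and report the mean differences with confidence intervals, using donors as the replicates. The rescue gets the same paired treatment.

I did pause over the combination of activated T cells, depleted esters and a membrane phenotype. When avasimibe produces that combination, the attribution is uncertain, because the drug also suppresses glucosylceramide synthase. I would then want membrane ceramide and hexosylceramide measurements, plus pactimibe and eliglustat arms. Here, though, esterification was removed by editing the gene, and no inhibitor touched the cells. There is no drug present to act on a second enzyme, so those extra arms are unnecessary.

The usual concerns about editing are covered by two independent guides and by re-expression. I'll plot esters and viability beside cell area and, provided the paired differences hold up, write that SOAT1 supports spreading under these conditions.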